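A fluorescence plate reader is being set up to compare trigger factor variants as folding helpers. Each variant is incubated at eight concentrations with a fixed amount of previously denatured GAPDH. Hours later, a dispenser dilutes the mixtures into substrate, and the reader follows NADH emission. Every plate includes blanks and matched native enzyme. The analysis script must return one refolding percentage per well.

A well's fluorescence rises at a rate proportional to the enzyme assembled at that moment. Nearly folded subunits held by chaperone contribute nothing until they escape rebinding and join together.

Write the blank-corrected rate as r(t) = N × Y × a(t), where N is the native rate, Y is the fractional yield, and a(t) is the assembled share of recoverable subunits. Early on, a(t) is smaller with more chaperone, so initial rates confuse slow assembly with poor folding. Only when a(t) nears one does r(t)/N approach Y.

It follows that reading must start promptly and continue until the slowest well stops accelerating, which can take well over ten minutes. Have the script calculate rolling slopes, fit each well's steepest sustained linear region, and return 100 × (that slope − blank slope)/(steepest native slope − blank slope).

Keep NADH within the reader's linear range. Rerun wells that are still accelerating for longer, and flag those limited by substrate or product as lower bounds. Variants may behave differently, so confirm for each that activation is much quicker than refolding from denaturant.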